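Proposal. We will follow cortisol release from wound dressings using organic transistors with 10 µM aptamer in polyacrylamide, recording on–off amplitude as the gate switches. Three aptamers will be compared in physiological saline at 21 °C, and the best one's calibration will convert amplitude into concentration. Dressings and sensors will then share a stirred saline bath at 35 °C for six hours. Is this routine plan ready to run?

Review. Many readers will object that uncharged cortisol cannot register in so dilute and salty a gel, but the amplitude readout you specify can detect it, evidently through capacitance.

My concern is that selection takes place under one condition and the experiment under another. Candidates differ in where they perform best, so a common test rewards proximity to its own settings. RNA-making enzymes that prefer mild acidity, for example, get discarded when screened in the standard enzyme's alkaline buffer. Your bench temperature could filter aptamers in that way. You might reject the best one for the bath, then blame a flat trace on a dressing that is releasing normally.

There is also a hazard particular to these sensors. A cortisol aptamer can decrease the amplitude at 21 °C, show nothing at 25 to 30 °C despite binding, and increase it at 35 °C. The probable cause is a change in how it refolds. Yours may behave differently, but an inverted calibration would make accumulating cortisol appear to decline.

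Please revise before starting. Titrate three gels per aptamer and nonspecific DNA controls at 21, 25, 35 and 37 °C, allowing 15 minutes per addition. Subtract a stable blank and assign polarity at each temperature. Choose an aptamer with no null near 35 °C, and use its calibration from that temperature.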